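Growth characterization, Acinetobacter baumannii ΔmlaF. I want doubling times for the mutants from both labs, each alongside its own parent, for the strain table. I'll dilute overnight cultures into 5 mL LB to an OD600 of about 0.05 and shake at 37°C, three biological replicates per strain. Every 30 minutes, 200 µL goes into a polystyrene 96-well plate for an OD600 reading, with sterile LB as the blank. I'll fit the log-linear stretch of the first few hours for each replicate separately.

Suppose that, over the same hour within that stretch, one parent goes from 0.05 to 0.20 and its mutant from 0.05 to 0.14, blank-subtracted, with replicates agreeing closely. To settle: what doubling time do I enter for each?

I'll follow the cells from the tube to the number. They start in an overnight culture, so some lag is possible, but the hour in question lies within the log-linear stretch, which takes care of that. Each sample then removes 200 µL, or 1.2 mL over six readings. That changes the volume and slightly changes aeration, but not the concentration of cells left behind, and oxygen is unlikely to be limiting in a shaken culture this dilute.

Could cells leave the suspension before I count them? A. baumannii sticks to surfaces, and an envelope mutant might clump or stick differently from its parent. Losing a constant fraction would cancel in the ratio. To turn a true 0.20 into 0.14, the mutant would have to lose an additional 30% of its signal within that hour, and do so consistently across replicates. That is unlikely in a young, shaken culture, and the polystyrene plate holds each sample only briefly, with any attached cells on its floor still in the beam.

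At the reader, the signal is scattered light. The 200 µL path is shorter than a cuvette's, but that factor also cancels, and 0.05 to 0.20 is comfortably within the usual linear range. Any extra vesicles from the mutant scatter very little compared with whole cells. A blank error of 0.005 would shift the answers by only about two to three minutes, well short of the gap between strains.

So I can use the readings as they stand. The parent rises fourfold, which is two doublings in 60 minutes. The mutant rises 2.8-fold, which is 1.49 doublings, giving 40.4 minutes. I would enter 30 minutes for this parent and about 40 minutes for its ΔmlaF mutant, as OD600 doubling times in LB at 37°C, and calculate the other lab's pair from its own readings.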